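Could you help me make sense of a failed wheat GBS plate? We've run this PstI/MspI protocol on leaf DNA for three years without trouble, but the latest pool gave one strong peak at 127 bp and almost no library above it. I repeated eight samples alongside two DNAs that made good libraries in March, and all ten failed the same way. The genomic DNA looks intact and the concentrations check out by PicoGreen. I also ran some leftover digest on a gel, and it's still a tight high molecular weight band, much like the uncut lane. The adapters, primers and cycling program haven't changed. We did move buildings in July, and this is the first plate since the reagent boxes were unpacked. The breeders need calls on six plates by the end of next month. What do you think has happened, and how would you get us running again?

Your digestion has failed, most likely because the enzymes warmed up during the move. The March DNAs rule out your new extractions, and uncut DNA leaves the adapters little to join except each other, giving the 127 bp dimer. PstI alone cuts methylated wheat DNA sparingly, but a good double digest should show some smearing. The other candidates are bad or incorrect buffer and an incubator that no longer holds 37°C.

Order fresh PstI, MspI and buffer today. I'd replace the ligase and its ATP-containing buffer too, since they made the same trip. Meanwhile, check the incubator and freezer with an independent thermometer, and make sure the freezer isn't frost-free.

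Digest 500 ng of lambda DNA for an hour at 37°C with each enzyme separately, comparing old and new in fresh buffer beside an uncut control. If only the new enzymes cut, you have your answer. If both sets cut, test the old buffer. If neither does, change the water and heat block.

Then take the two March DNAs, a few current samples and a water blank through the full prep. Once the smear returns, run one plate, check it, and do the rest, restarting the failed plate from genomic DNA. Book sequencing now, and line up a service provider in case the pilot isn't working within two weeks.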